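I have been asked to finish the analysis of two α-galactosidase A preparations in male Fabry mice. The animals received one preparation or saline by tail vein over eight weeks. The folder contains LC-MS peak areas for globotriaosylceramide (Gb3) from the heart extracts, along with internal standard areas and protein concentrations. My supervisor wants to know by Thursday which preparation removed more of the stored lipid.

A rushed answer from raw peak areas would mistake differences in extraction recovery and tissue input for differences between enzymes, so normalization comes first.

Do I also need to split the total? I would in Fabry mouse kidney, where Gb3 with one or two extra ceramide hydroxyls barely responds to infused enzyme. That pool puts a floor under the total and makes preparations look alike, so the comparison belongs on the non-hydroxylated sum. These extracts are from heart, though, which lacks the hydroxylated pool. Total Gb3 will do.

For each mouse, I will quantify the species against the internal standard, divide by protein and add them up. Percent remaining is 100 × treated/saline. To compare the preparations, I will take the difference between their mean log totals and exponentiate it and its confidence limits, giving a ratio of geometric means.

If both preparations have brought Gb3 down to baseline, I will say that ranking them needs a lower dose. Otherwise, that ratio and its interval are Thursday's answer.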